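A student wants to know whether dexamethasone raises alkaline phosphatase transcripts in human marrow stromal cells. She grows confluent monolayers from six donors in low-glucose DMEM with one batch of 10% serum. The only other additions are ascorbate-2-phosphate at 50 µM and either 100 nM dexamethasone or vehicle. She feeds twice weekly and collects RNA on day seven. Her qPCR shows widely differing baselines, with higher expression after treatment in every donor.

**1. When can the phosphate supply confound an osteogenic expression experiment?**

It does so when cells receive millimolar β-glycerophosphate. Alkaline phosphatase releases free phosphate at a rate that depends on donor and culture age, and each feed resets the level. Because phosphate shifts osteoblast markers, groups then differ in an unintended treatment. Adding about 3 mM sodium phosphate instead gives steadier exposure. Findings on this vary among laboratories, so anyone switching should check their spent medium.

**2. Does that problem affect her cultures?**

No, because her medium contains no β-glycerophosphate. Both groups get the same basal phosphate, about 1 mM. The ascorbate derivative could contribute only 0.05 mM, which is negligible here. She is not assessing deposits, so she needs neither extra phosphate nor a mineral composition assay.

**3. How should she analyze the data?**

She should proceed as usual. She normalizes to stable reference genes, subtracts each donor's vehicle ΔCt from its treated ΔCt, and runs a paired test. She reports the fold change with a confidence interval. Pairing accounts for the differing baselines.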